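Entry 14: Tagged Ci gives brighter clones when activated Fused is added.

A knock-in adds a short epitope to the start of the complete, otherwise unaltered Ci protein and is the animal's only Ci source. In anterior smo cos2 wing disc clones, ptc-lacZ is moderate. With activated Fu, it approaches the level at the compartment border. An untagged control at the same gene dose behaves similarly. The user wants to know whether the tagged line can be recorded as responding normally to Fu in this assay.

Yes, take the increase at face value. Clones lacking Cos2 become misleading when a Ci variant has lost a cluster of Fu sites, such as those around S218, S1230 or S1382, through deletion or alanine substitution. Fu then tends to leave activity unchanged or lower it, even if the variant responds strongly with Cos2 present.

This knock-in contains the complete, unaltered protein, so every site is there. Fu strongly stimulates such Ci without Cos2, and a rough doubling is the expected result. There is no need to rebuild the assay in another background.

Finish the usual quantification. Divide each clone's ptc-lacZ intensity by the border intensity in wild-type discs from the same experiment. For each allele, subtract mean activity without Fu from mean activity with Fu, and report the difference with a two-sided confidence interval. Check full-length Ci staining for comparable abundance, and score anterior Engrailed in case ptc-lacZ has saturated. If the tagged and untagged lines agree, record the tagged line as responding normally in this assay.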